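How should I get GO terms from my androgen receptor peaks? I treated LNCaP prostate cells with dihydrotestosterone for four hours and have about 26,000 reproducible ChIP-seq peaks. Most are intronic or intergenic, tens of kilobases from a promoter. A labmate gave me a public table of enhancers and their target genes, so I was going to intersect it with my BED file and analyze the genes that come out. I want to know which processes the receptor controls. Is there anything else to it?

Yes: keep the peaks that miss the table, and give each to the gene with the closest transcription start site (TSS). Enhancer catalogs have so many gaps that a plain intersection discards real signal. Links can find targets beyond the neighboring gene, but expect them to beat proximity alone only once you fill those gaps.

Peaks within 5 kb of a TSS go straight to the nearest gene. For the others, pool DNase hypersensitive sites and CAGE enhancers across cell types and subtract the promoter windows. Don't pad the intervals to 1 kb, which hurts much more often than it helps, and check whether your labmate's table was padded. Connect enhancers to all targets supported by direct ChIA-PET contacts, CAGE correlation or DNase correlation. Then apply the nearest-TSS rule to everything left. All 26,000 peaks should end up with a gene.

Run Poly-Enrich on that map, since genes assigned more sequence collect more peaks by chance. Treat individual receptor-target pairs cautiously, because this broad map gains sensitivity at some cost in precision.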